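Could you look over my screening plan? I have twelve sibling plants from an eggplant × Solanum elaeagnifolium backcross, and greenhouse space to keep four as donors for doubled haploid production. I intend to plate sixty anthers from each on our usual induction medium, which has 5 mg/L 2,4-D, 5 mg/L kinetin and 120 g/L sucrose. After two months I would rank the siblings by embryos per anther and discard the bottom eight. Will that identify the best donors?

Add a second induction medium before you discard anything. In some backcross lines of this cross, properly staged anthers make only callus on your medium, yet make embryos on a low-sucrose medium with zeatin riboside. Your screen could give a good donor a score of zero.

1. Prepare your usual medium and one containing 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Follow that recipe in full, since nobody has established which of the changes matters.
2. Find the anther length with the most vacuolate microspores, starting at 5.5–6 mm. Anthers well outside the right size yield no embryos.
3. Chill the buds at 4 °C for 24 hours, surface-sterilise them, and divide each bud's anthers between the two media.
4. Keep all plates dark at 35 °C for eight days. Continue at 25 °C with 16 hours of diffuse light, subculturing every 15 days on R medium (4.55 g/L R basal mix, 30 g/L sucrose, 0.1 mg/L kinetin, 8 g/L agar).
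5. Count anthers with embryos and anthers with callus separately at one and two months. Embryos take about a month, and callus about two. A combined score can hide the benefit, because the new medium gives a similar or smaller share of responding anthers.
6. Transfer cotyledon-stage embryos to the MS recipe without zeatin riboside. Move callus arising inside anthers to the version with it, allowing another one to two months for shoots.
7. Check regenerants by flow cytometry. Accept diploids as microspore-derived only if they have lost nearly all the donor's marker heterozygosity.

Some embryos will be albino and many will fail to establish, so record surviving plants too. Rank each sibling by microspore-derived embryos per anther on its better medium, and keep the top four, each paired with that medium.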